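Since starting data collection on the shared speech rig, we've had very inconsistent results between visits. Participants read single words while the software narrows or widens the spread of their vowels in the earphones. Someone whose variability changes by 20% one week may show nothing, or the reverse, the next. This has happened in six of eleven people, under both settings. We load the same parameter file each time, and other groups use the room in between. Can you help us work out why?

My first suspect is sampling noise. With 30 tokens per block, a change in SD has a standard error near 18%, so reversals are expected. Compare odd and even trials within each visit. If they disagree as much as visits do, aim for 100 tokens per block and rely on group effects. Otherwise, check these:

- The file may hold an old vowel center, turning scaling into a steady shift. Recompute it each visit, and measure spread around each block's own median.
- Other groups may change gain, direct monitoring or buffer size, which your file probably doesn't control. Before each session, play a reference recording through the rig and check level, delay and formants at the earphones.

Comparing spoken and played spread in your saved audio will also expose visits where the scaling failed.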